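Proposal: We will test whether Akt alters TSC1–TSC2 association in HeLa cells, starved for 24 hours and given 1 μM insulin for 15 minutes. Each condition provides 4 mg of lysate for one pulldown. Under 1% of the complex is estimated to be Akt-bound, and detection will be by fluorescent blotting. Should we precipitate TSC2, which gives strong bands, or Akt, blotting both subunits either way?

Review: The first option returns one number for a population in which very few members meet the regulator. Whenever unaffected parts are counted with affected ones, a large response looks slight. Plant pathologists see this when a resistance gene relieves yellowing but not leaf curling, and an overall disease score understates its benefit.

Free TSC complexes are your curled leaves. If half of the Akt-bound ones lost TSC1, the TSC2 pulldown would fall by 0.5% at most, and you would report no remodeling.

Spend the lysate on Akt and measure the subunit ratio in what accompanies it. Use a pan-Akt antibody, so that both conditions are captured, and lyse in 1% Triton X-100 with 1% deoxycholate and phosphatase inhibitors. Reserve material for inputs and an IgG control. Blot Akt, TSC2 and TSC1. Falling TSC1/TSC2 with steady TSC2/Akt indicates altered composition, whereas both subunits falling together means that Akt simply binds less complex.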